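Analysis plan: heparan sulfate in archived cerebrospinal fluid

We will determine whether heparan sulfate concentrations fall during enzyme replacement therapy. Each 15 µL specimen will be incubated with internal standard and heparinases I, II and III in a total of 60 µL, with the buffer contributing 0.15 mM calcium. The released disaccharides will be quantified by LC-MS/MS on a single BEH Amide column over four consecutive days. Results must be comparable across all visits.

Every finished digest, including calibrators and blanks, will receive 6.7 µL of 25 mM EDTA, giving 2.5 mM, to protect the column. Heat alone would stop the heparinases but leave calcium free, risking rapid loss of resolution and inflated results from overlapping isomers. Earlier addition would deprive the enzymes of calcium.

Assuming 1.2 mM specimen calcium, each digest contains 0.15 + 1.2 × 15/60 = 0.45 mM, leaving ample EDTA for magnesium.

Sealed plates will be heated (95 °C, 10 minutes) and centrifuged (3,400 × g, 5 minutes). Supernatants will pass through 30 kDa regenerated cellulose before 1:1 dilution with acetonitrile in glass. Polyethersulfone and polypropylene filter plates are excluded because they can release polymers.

Because the reported deterioration is unquantified and its mechanism presumed, we will chart retention, width and resolution in a pooled control on the conditioned column. We will assess suppression on a spare column using pools with and without EDTA. Substantial suppression will prompt a lower dose that still exceeds calcium and magnesium combined.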